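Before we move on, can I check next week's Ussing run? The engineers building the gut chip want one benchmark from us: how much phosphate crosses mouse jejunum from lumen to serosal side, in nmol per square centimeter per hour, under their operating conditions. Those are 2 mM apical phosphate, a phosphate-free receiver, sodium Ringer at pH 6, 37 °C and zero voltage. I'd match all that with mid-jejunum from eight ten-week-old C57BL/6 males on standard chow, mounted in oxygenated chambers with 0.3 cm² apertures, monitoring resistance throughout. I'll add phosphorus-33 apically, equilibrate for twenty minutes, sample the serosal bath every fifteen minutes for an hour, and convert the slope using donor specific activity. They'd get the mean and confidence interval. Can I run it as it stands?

My first hesitation is the segment. In mice, sodium-dependent phosphate absorption through NaPi-IIb is strongest in the ileum, so jejunum could understate what the intestine can do. But the engineers asked for jejunum. Likewise, at 2 mM and pH 6 much of the flux may be paracellular, yet they want total transfer, so separating the routes wouldn't change their number. Age, sex and diet can affect absorption, but these are defined and reasonable for a benchmark.

Does the tracer measure the right thing? It gives unidirectional lumen-to-serosa flux, which would overstate net absorption if phosphate were also moving back. With a phosphate-free receiver, backflux should be negligible, and that is the chip's condition too. Unlabeled phosphate leaking from the tissue won't register as counts, and a 2 mM donor bath of typically several milliliters should keep its specific activity nearly constant against just 0.3 cm² of tissue.

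Could the preparation drift? Mouse jejunum does deteriorate in chambers, and damage would inflate the flux, but eighty minutes with oxygenation is an ordinary duration, and resistance is already being followed. The opposite error would come from tracer still filling the tissue pool after twenty minutes, making the early slope too shallow. That is possible, but the serial samples will show whether accumulation is linear, so it doesn't call for a different experiment. Eight animals should give a useful interval, with its width showing the engineers how much precision they have.

I'm confident the design measures what was requested, and I'd run it as it stands. When fitting each animal's slope, I'd just check that the first interval isn't lagging before including it.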